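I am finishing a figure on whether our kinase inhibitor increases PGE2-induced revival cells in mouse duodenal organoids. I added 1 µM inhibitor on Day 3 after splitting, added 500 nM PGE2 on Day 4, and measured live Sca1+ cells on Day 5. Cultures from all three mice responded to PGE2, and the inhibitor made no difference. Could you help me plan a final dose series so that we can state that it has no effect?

Writing "no effect" would turn a result about older cultures into a claim about the inhibitor. You dosed as the spontaneous YAP activity of the first three days was waning. An enhancer that depends on it can lose its whole effect by then, while PGE2 remains effective. More doses on that schedule could repeat the same false negative.

Stay at 1 µM for now. Start inhibitor or vehicle on Day 1, replace the medium on Day 2 with the same treatments plus or minus PGE2, and collect on Day 3. Put sister wells through your original schedule, giving each schedule its own four groups. Add 500 µM melatonin groups to verify that enhancement is detectable.

For each mouse and schedule, compute (combination − PGE2) − (inhibitor − vehicle). Measure active YAP and its targets too, and follow nuclear YAP daily in untreated wells through Day 4. Timing dependence has only been shown for melatonin, so your inhibitor may really be inactive. Until you know, the legend should specify Day 3 addition and say that the early YAP-active period was not tested.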